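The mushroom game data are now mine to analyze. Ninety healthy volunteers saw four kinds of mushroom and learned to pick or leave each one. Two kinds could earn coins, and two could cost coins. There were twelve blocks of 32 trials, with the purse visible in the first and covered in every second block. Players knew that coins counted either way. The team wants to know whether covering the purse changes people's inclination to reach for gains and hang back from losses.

My first instinct is that unseen coins should exert less pull. But the mushrooms still carry their learned value, and all that disappears is the sight of what an action achieves. Picking is likely to decline mostly for the costly kinds, so I'll write down the opposite prediction: covering the purse increases measured Pavlovian bias. Around 1.4 times the visible-purse level is a reasonable guess, though the support is slim and these data must test it.

I need accuracy for every player, block and condition first. Treating picking as go, my index is (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Covered and visible blocks stay separate, even for comparisons with other labs' feedback-only tasks.

The essential figure will show how each of those four accuracies moves. Less picking under threat hurts go-to-avoid and helps nogo-to-avoid, and both push the index up. If the gains outweigh the harm, players become more accurate and more biased at once. I'll put total accuracy and go minus nogo accuracy beside that figure.

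For inference, I'll use a mixed model of accuracy with action × valence × block type × centered block number. Leaving, avoiding and covered get +0.5, and their partners get −0.5. I'm then looking for a positive action × valence × block type coefficient, keeping its random slope across players if I can estimate it.

Covered blocks fall later on average, and I can't assume that experience wears bias down. I'll examine the time trend and set each covered block against its neighbors to catch a curved learning trajectory. A logistic fit to individual trials will show whether the answer hinges on the percentage scale.

Even a clear increase leaves the reason unsettled. Players could feel less in control, or they could grow warier of picking anything while go-to-win remains near ceiling. I'll compare learning models where covering alters Pavlovian weight, go bias or both, and request control ratings in the next round. My conclusions will cover only healthy players in short, paid blocks.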